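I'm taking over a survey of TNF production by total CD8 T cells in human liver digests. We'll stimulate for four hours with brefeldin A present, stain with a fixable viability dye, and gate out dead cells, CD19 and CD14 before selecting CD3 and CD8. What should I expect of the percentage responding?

The obvious worry is nonspecific staining of cells killed by digestion, but the viability dye handles that. I'm less sure about rejecting cells on one marker borrowed from blood work, since a new environment can hold unsuspected carriers. Primers thought exclusive to one diatom genus, for instance, also amplify another in Arctic water.

My unsuspected carriers would be real CD8 T cells that have apparently collected CD14 from myeloid cells. In liver they are especially strong producers, so I expect our percentage to run low, depending on the donor. Other labs' experience is mixed, so I need our own numbers.

I'll separate CD14 from the dump, gate strict singlet T cells first, and measure the positive fraction, f, in fresh cells. With response rates p in that subset and q in the rest, dumping would understate the response by f(p − q). I'll report both subsets and the full response.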